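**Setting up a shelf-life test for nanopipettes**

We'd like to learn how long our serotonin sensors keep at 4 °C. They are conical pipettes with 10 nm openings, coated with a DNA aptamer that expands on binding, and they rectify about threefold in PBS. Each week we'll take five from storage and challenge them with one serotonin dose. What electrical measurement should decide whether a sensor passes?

**Best answer**

A pass/fail test treats an unchanged output as proof that nothing happened. That inference breaks down when a working device produces two changes that offset each other, because it then looks just like a dead one.

Your aptamer's expansion dilutes the fixed charge at the tip, which cuts current on the high-current branch. The looser layer is probably more permeable too, which restores it. Score that branch and you could fail good sensors from the first week, learning nothing about storage.

Base the decision on the low-current branch, where charge dilution and easier ion movement both increase the current. With the inner electrode referenced to the bath, this is normally positive bias. Take a full sweep before and after the dose, and calculate the fractional rise near +0.5 V. The ratio r = log10(|I(+V)|/|I(−V)|) should also become less negative from its starting value of about −0.5.

Set your threshold using fresh sensors, with scrambled-sequence pipettes to show what no response looks like. Pass a stored sensor if its rise at +0.5 V clears that threshold, even when its negative current stays put.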